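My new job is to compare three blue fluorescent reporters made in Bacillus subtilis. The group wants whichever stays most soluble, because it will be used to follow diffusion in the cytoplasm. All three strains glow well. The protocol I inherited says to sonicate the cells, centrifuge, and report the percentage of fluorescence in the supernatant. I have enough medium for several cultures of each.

I doubt that percentage will answer our question. A clumped reporter can still shine, and sonication may break the clumps finely enough to pass as dissolved. I want extraction efficiency in mild detergent, without sonication.

That recommendation comes from experience with E. coli, and even there labs disagree, so I must validate it in Bacillus. I will include mEGFP, empty vector and ideally a known aggregator, and split matched cultures between both lysis methods.

For the detergent halves, I will use 4 mL of B-PER per gram of wet cells, rock for 15 minutes at room temperature, save some lysate and spin above 20,000 × g for 10 minutes. With pellets resuspended to the supernatant volume, I will calculate supernatant/(supernatant + pellet) from linear, background-corrected readings and check the sum against the lysate.

The thick cell wall may resist lysis. If mEGFP stays in the pellet, every sample gets lysozyme. Once mEGFP extracts fully both ways, any reporter released well only by sonication is a suspected aggregator. I will confirm my pick by size exclusion.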